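In fruit flies lacking the protein parkin, muscle fills with swollen, broken mitochondria bearing a chemical damage tag. Purify the mitochondria by centrifugation, however, and the flies look almost normal, probably because the damaged ones go out with the waste.

Genome software can do something similar. FALCON-Phase, which separates an individual's two parental sequences, clips off ends where one copy fails to match the other, so the copies appear too alike. Each procedure sorts by a property that is unusual in the very thing being sought.

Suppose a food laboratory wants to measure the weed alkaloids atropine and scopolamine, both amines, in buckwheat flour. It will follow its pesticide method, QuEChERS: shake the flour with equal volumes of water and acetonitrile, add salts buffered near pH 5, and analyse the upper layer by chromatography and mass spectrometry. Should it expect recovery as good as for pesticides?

This method also sorts, by preference for one liquid over another. The watery lower layer corresponds to the centrifuge waste and the clipped ends, and the unusual property is charge. At pH 5, both alkaloids are over 99% charged, and charged molecules tend to favour water. Recovery may therefore be poor, allowing lightly contaminated flour to pass.

In dried tea spiked with these alkaloids, adding water markedly shrinks the signal, probably for that reason. For flour, this remains a suspicion to test. The laboratory should start by shaking 2.5 g in 20 mL of acetonitrile alone for 30 minutes before adding salts. It should then compare raw peak areas from spiked flour extracted with and without water, using equal acetonitrile volumes, and adopt water only if the results favour it.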